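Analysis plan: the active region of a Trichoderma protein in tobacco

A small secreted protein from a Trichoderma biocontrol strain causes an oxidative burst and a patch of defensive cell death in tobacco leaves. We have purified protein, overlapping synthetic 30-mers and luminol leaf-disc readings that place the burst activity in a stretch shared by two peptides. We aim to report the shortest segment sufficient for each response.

The burst minimum will come from trimmed peptides, compared by half-maximal concentration (EC50). The death minimum will come from carrier fusions, because a free peptide can trigger a burst without visible death even when the same segment kills as a fusion. Peptides alone could inflate the required length.

We will express the core, the core with four native residues on each side, and stepwise truncations in E. coli behind His-tagged maltose-binding protein (MBP). After nickel purification, the carrier will stay attached. All fusions will be infiltrated at one molarity well above the full-length EC50 for death, provisionally 1 µM. Every leaf will carry identically purified MBP and the full-length fusion, with scoring on days two to five in three independent experiments.

A segment will count as inactive only if its fusion is intact by mass and repeatedly resembles MBP while a longer fusion kills.

Since this precaution rests on one protein family, we will compare our core in both formats. Each minimum will be reported with its readout, format and dose.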